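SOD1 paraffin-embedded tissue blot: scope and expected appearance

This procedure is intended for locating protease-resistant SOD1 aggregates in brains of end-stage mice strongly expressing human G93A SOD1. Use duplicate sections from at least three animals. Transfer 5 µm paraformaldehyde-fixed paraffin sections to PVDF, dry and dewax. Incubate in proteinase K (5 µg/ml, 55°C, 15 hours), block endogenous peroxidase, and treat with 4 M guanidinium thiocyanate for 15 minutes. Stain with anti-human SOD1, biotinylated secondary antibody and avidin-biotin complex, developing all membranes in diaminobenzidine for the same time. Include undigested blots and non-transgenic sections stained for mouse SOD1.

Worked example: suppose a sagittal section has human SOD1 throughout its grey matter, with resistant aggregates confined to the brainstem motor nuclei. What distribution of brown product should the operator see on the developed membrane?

The proteinase K concentration is low for a tissue blot, and the transgene is strongly expressed, so consider whether ordinary SOD1 could survive through abundance alone. Digestion nevertheless runs for 15 hours at 55°C, where the enzyme is highly active, on only 5 µm of tissue already exposed to solvents and heat. This should clear most non-aggregated protein. Any remainder would follow the broad expression pattern, producing a diffuse tint across grey matter. It would not single out the motor nuclei, and expressing regions such as cortex provide a comparison on the same membrane.

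The operator should therefore see discrete, granular brown deposits over the brainstem motor nuclei included in the section, such as the facial, motor trigeminal or hypoglossal nuclei. Cortex, hippocampus, cerebellum and other grey matter should be blank or very pale. The undigested blot should be brown throughout the grey matter. Non-transgenic sections should show mouse SOD1 without digestion and little or none afterwards.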